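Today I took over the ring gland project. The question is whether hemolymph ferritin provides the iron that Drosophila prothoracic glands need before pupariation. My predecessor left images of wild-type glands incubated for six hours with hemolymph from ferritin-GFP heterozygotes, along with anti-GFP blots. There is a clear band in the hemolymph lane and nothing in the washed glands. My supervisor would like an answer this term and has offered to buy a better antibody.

Before ordering anything, I should work out how much signal to expect. Label per iron atom equals tags per carrier divided by iron atoms per carrier. These heterozygotes probably put a few tags on a cage holding up to 4,500 atoms, so I get around 1:1,000, against 1:1 for fly transferrin. A well-supplied gland could look blank. Alternatively, GFP could mask the receptor-binding surface. Both ideas are unproven, and an antibody would help only with the first.

I will measure the arrival of usable iron. The crucial choice is the recipient, since wild-type glands have no shortage to correct. Knocking down AGBE in the gland leaves trafficking intact while heme precursors build up and glow red under ultraviolet light.

First, I will bleed untagged donors raised on iron-supplemented or chelator-containing food. Next, I will culture recipient brain-ring gland complexes with that hemolymph in Schneider's medium. I will try 24–48 hours and settle the timing from controls, finishing well before morphology changes around day four. Medium alone sets my baseline, and co-cultured fat body, which supplies transferrin, is my positive control.

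Then I will measure red fluorescence and run quantitative PCR for Alas, which can reveal partial recovery that pictures miss. Both must decline.

To identify the source, I will test ferric ammonium citrate and hemolymph from iron-fed transferrin-1 knockdown donors, confirming that their fat bodies no longer rescue. Evi5-deficient glands, with faulty trafficking, should resist rescue in culture. I will favor ferritin if recovery depends on donor iron, withstands transferrin depletion, and cannot be copied by the salt.

Finally, I will inject Evi5-deficient second instars, whose block seems partial, with loaded horse spleen ferritin, iron-free ferritin, heat-denatured loaded ferritin, free iron, or buffer. Intact loaded protein should shorten their developmental delay most.

My conclusion must stay modest. Other carriers could contribute, injections could act through other organs, and I will not have demonstrated endocytosis or uptake by healthy glands.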